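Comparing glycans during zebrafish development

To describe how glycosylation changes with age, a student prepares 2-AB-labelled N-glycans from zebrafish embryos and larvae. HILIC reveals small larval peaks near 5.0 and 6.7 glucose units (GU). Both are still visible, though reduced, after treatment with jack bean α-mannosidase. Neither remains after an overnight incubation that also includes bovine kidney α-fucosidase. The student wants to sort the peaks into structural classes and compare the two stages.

Calling these peaks fucosylated could inflate larval fucosylation while hiding hybrid or truncated complex glycans. The kidney enzyme may bring along as much as about 0.2% β-N-acetylglucosaminidase. A long incubation appears to let this trace activity remove protective GlcNAc caps from scarce glycans, after which mannosidase reduces them to Man1GlcNAc2, near 2.6 GU. No fucose is required. This explanation is likely but unproven, and each enzyme lot must be judged separately.

Begin by reading the certificates for side activities and widening the list of candidates accordingly. Then perform the two decisive checks.

The first is to treat fresh portions with glucosaminidase alone, mannosidase alone and fucosidase alone, alongside an undigested portion. Movement with glucosaminidase, together with at least partial resistance to mannosidase, indicates terminal GlcNAc. Singly capped Man3GlcNAc2 should move from about 5.0 to 4.3 GU, and singly capped Man5GlcNAc2 from about 6.7 to 6.2. A small shift in the fucosidase tube remains ambiguous, since losing core fucose also subtracts about 0.5 GU.

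The second is to obtain masses, because one glycan can have both features. An additional GlcNAc accounts for 203.08 Da, whereas fucose accounts for 146.06 Da. Accept fucose when the composition confirms it, and only then ask how it is linked.

Next, challenge the fucosidase lot with a GlcNAc-terminated standard that lacks fucose, using the sample's substrate amount, enzyme dose and incubation time. Removal of GlcNAc exposes the contaminant. In that event, change to recombinant fucosidase, or shorten the digest while confirming that a fucosylated standard is still cleaved.

Finally, compare the stages using undigested peak areas, as mannosidase has already consumed part of each peak. Until the checks are complete, keep both out of the fucosylated class and label them "possibly GlcNAc-terminated, with fucosylation not established."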